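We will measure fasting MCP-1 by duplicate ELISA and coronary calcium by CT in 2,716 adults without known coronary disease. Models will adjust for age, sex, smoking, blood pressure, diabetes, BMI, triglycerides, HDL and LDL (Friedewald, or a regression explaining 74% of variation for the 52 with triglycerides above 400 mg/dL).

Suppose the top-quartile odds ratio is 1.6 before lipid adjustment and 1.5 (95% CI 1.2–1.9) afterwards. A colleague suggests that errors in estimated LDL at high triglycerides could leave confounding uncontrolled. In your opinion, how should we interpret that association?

The natural reading is that adults in the top MCP-1 quartile have about 50% higher odds of coronary calcium than the reference group after adjustment for conventional risk factors, with measured lipids explaining little of the association.

Error in a confounder does leave some confounding behind, so the colleague's suggestion is sound in principle. To undo this result, however, the missed LDL variation would need to be substantial and strongly tied to both MCP-1 and calcium. The 52 participants are only 1.9% of the sample, and their regression still captures 74% of LDL variation. Friedewald estimates also lose some accuracy below 400 mg/dL, but triglycerides and HDL are already in the model. Adjusting for all the lipids moved the odds ratio only from 1.6 to 1.5, so the small unmeasured remainder could not plausibly carry it to 1.0. Excluding those 52 people should barely move the estimate.

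The original reading holds. Higher MCP-1 has a modest cross-sectional association with coronary calcium (odds ratio 1.5, 95% CI 1.2–1.9), independent of the measured risk factors.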